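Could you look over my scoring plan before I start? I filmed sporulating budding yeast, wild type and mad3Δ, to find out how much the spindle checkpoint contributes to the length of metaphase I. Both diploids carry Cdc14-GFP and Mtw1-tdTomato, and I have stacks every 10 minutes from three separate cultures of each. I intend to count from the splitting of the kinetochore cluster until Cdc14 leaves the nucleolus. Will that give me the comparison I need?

Yes, your existing movies will do. Cdc14 becomes misleading in mad1Δ and mad2Δ meiosis, where it often leaves the nucleolus before the kinetochores split. Those strains need anaphase I scored by bulk loss of Rec8. Your deletion is mad3Δ, which shortens metaphase I while keeping the wild-type order of splitting followed by release. Cdc14 is therefore a reasonable anaphase marker in both of your strains.

1. In each cell, mark prophase exit when the dispersed Mtw1 signal reclusters.
2. Mark metaphase I entry when that cluster divides in two.
3. Mark anaphase I onset at the first frame of nucleolar Cdc14 release, using one criterion for both genotypes.
4. Subtract the splitting time from the release time to obtain metaphase I duration. Report the interval from reclustering to splitting and the total beside it.
5. Plot the individual durations, and compare genotypes using a summary value from each culture.

A shorter interval from splitting to release in your mutant can be read as a shorter metaphase I, just as you planned.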